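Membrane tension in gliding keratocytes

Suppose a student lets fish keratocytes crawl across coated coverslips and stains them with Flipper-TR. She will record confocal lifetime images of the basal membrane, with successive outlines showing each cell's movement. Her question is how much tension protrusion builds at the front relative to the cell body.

Subtracting body from edge lifetime could mislead her. Cells on glass can carry a high-lifetime band, 1–2 µm wide, even with actin arrested, so keratocytes need checking. She should plot lifetime inward from both advancing and withdrawing margins, remembering that a protrusion-driven decline can span more than 10 µm. If no band appears, the edge pixels stay. If both curves keep declining, she can try arrested cells as a reference. If both show the band and only the advancing curve continues downward, she should first try measuring its slope beyond the band.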